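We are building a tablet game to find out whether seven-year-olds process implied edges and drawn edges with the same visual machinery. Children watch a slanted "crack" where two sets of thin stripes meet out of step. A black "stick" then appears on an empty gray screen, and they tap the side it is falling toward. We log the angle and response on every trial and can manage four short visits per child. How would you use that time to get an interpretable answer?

Spend it on varying the scenery behind the stick. Tilt aftereffects are partly tied to the background seen during adaptation, so an empty screen may hide transfer even if it is equally bright on average. You could mistake that for immature vision.

Make the main scene from the crack's own stripes, with the same direction, thickness, spacing and luminance. Run them straight across, halfway between their former positions, with the stick in front. Add a scene where they end unevenly before reaching the stick, which checks whether crossings matter. For dissimilar scenes, use your gray and scattered dashes at right angles to the stripes. Give both broken-line scenes equal total line length, and all four equal mean luminance.

Assign one scene per visit, counterbalancing the order, and play an unadapted round first. Fit logistic curves to find how far adaptation moves the angle at which both taps are equally likely. Compare that movement across scenes within children, watching for flatter curves on stripes. Finish with a stick-to-stick reference round, which should give a much larger shift.

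Little evidence exists to predict the size in children, so try a few before recruiting widely.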